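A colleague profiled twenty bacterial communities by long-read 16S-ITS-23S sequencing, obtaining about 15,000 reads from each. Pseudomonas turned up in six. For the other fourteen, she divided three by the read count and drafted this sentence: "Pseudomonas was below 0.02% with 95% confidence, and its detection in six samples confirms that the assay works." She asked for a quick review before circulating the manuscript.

The percentage should come out. Her calculation assumes that Pseudomonas is recovered as efficiently as its neighbours. The actual bound is about 3/(N × r), with N reads and relative recovery r. Since r can approach zero, even a genus forming a tenth of the community can vanish. The six positives may contain different strains and do not establish recovery in the fourteen.

The most useful repair is short-read 16S sequencing of the same extracts with different primers, including known positives and extraction blanks. A signal clearly above the blanks makes the original zero a false negative. Another negative supports a ceiling at that assay's validated detection limit.

She should also classify reads before filtering and denoising, although this cannot reveal templates that never amplified. Laboratories report mixed experience with such losses, so she should check her own workflow with a mock community of relevant strains.

Until then, she can write: "Pseudomonas was not detected in fourteen samples (about 15,000 reads each). This method can miss abundant taxa, so its abundance there remains undetermined."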